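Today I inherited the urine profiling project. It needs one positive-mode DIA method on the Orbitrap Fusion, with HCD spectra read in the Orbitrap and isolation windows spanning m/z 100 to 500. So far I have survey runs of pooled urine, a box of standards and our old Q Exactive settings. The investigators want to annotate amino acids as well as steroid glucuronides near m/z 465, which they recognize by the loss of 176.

Seeing that loss means seeing a fragment near 289, ideally alongside its precursor. Will both be detected? The old settings start at m/z 50, but on a Fusion sensitivity tends to fade above about five times the first mass. That puts the useful edge near 250. I could get excellent amino acid matches while missing the evidence for the conjugates.

I will draft the method at 85, moving the edge to roughly 425. That covers the aglycone. Since 465 divided by five is 93, the top windows may need 100 if the surviving precursor proves important.

The price is losing amino acid fragments at 70, 72 and 84. I will collect those in a separate injection starting at 50, using only windows below 250.

The evidence for this ratio is thin and other groups' findings are mixed, so I need my own check. I will run proline, a midsize acylcarnitine and testosterone glucuronide at 50, 70, 85 and 100 with energy and filling fixed. Absolute heavy-ion intensities will show the lowest workable start. Energy tuning comes afterward.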